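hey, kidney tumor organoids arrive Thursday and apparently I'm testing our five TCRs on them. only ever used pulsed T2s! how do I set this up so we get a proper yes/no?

Run an overnight interferon gamma coculture, with killing as confirmation.

1. Ask now for HLA type and antigen expression, and for matched normal organoids.
2. Let them recover, then pretreat half with interferon gamma (100 U/mL, 48 hours) to raise HLA. Wash thoroughly.
3. Remove the Matrigel, dissociate, and stain some for A2. Plate 10,000 cells with 50,000 TCR-positive T cells in triplicate, in T cell medium.
4. Include peptide-pulsed organoids, your pulsed T2s, an irrelevant TCR, class I blockade (W6/32), and each cell type alone. Pulsing bypasses processing, so add an unrelated A2-positive line with and without overexpressed full-length antigen.

A yes is a repeatable, blockable response to unpulsed organoids, say threefold over the irrelevant TCR. Recognition only after pulsing is a no for that organoid. It may present too little epitope, so check the overexpressing line before dropping the TCR. If even pulsed organoids fail, it's inconclusive, so check HLA loss. Keep some growing for the repeat.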